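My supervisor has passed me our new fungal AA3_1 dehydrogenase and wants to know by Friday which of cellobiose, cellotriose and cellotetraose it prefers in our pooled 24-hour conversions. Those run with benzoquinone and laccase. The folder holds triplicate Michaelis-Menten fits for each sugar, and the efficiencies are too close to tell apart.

These fits come from minutes of turnover with one sugar per cuvette. Our conversions involve hours of competition, where longer chains could win despite matching constants. Support for that is limited to one enzyme, so I should check ours directly.

I'll run the sugars singly and pooled equimolar, with our regeneration system and equal enzyme per reducing end. I'll catch them partly converted, quantify each sugar and acid by chromatography, and confirm that each length's total is conserved. Friday's answer will be the pooled reaction's selectivity, ln(1 − fA)/ln(1 − fB), where f is fractional conversion.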